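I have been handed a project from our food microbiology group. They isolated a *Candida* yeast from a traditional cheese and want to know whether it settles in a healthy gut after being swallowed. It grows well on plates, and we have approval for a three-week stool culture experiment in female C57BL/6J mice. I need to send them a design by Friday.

Above all, I need a pilot on plain water and chow. Antibiotics might boost recovery, but then I would be describing a disturbed gut.

My nearest guide is *C. glabrata*, which can hold near 10³ CFU/g in the cecum for three weeks after one gavage of 10⁸ cells. Even that is a single facility's experience. Other labs' mice can lose similar doses within days, for reasons nobody has established. I certainly cannot assume that a cheese isolate will stay.

I'll try that dose across several cages, house saline controls apart, and culture stool on days 1, 3, 7, 10, 14, 17 and 21, adding the cecum at the end. I'll include undiluted homogenate on chromogenic agar, after confirming that the isolate grows there. Using 50 mg in 0.5 mL and plating 0.1 mL gives me a limit of 100 CFU/g.

I'll report log counts and the fraction positive, calling it carriage only if most mice plateau through day 21 and controls stay negative. If a viable inoculum vanishes despite sensitive plating, clearance may simply be our answer.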